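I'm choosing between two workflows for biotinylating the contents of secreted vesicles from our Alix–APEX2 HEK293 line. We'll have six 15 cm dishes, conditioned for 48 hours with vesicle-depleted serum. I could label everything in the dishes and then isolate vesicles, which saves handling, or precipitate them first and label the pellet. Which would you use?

The workflows differ in how crowded the targets are at the moment of reaction. Reagents that cross membranes can still leave widely separated particles unmarked, probably because of dilution, though losses to cells and medium may matter too.

Your vesicles would be in that state in the dishes. Expect the shortcut to give well-labelled cells and next to no vesicle signal, so Alix's fellow cargo would go unseen.

Use the second workflow, because concentrating only helps if it precedes labelling. Draw off the medium, clear it, ultrafilter it to about a tenth of its volume and precipitate with polymer. Without lysing or dislodging the pellet, apply 500 µM biotin-phenol for 30 minutes and then 1 mM H2O2 for one minute. Wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, and keep a no-peroxide pellet for comparison.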